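When deriving organoids from adult renal cell carcinoma, a conventional rich medium supplies factors that help normal kidney cells and that the tumour can do without. Tumour organoids form without R-spondin1 or A83-01, whereas omitting either reduces the growth of separately cultured organoids from adjacent normal kidney. Including them adds expense and risks favouring contaminating normal cells. A possible explanation is that normal cells rely on Wnt and other niche signals that the tumours no longer need.

Keep EGF, because nearly all these tumour lines need it to form organoids. Noggin and FGF10 are dispensable. Omitting SB202190 makes some clear cell lines hollow and cystic.

A reduced medium supports clear cell, papillary and chromophobe organoids, yielding lines from roughly three quarters of donors. The lines largely retain their parent tumours' mutations and copy number changes.

One way to make it is to supplement Advanced DMEM/F12 with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 50 ng/mL EGF and 10 µM SB202190. These concentrations are conventional starting values. Plate 20,000 cells per 40 µL dome of over 75% Matrigel. Include 10 µM Y-27632 during digestion and until day 7, and split 1:2 to 1:3 every two to three weeks.

Whether the omissions prevent normal overgrowth in mixed cultures is not established. Start from tumour-rich tissue and choose a marker confirmed in it, such as a VHL mutation or chromosome 3p loss in clear cell tumours. After two or three passages, compare its level with the parent tissue. A match does not prove purity, because that tissue also contains non-tumour cells. If the marker fades, suspect normal overgrowth, and first try restarting from purer tissue or picking and genotyping single organoids.

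For rarer subtypes, metastases or childhood tumours, check requirements first. Withdraw each factor from tumour and normal cultures in parallel, since only the normal comparison shows whether an omission is selective. Compare counts and morphology with rich medium after two weeks, then confirm the combined omissions over several passages.

R-spondin1 and A83-01 remain right for growing normal kidney organoids. For new lines from common adult renal cell carcinomas, keep EGF and leave out R-spondin1 and A83-01 from the first plating.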